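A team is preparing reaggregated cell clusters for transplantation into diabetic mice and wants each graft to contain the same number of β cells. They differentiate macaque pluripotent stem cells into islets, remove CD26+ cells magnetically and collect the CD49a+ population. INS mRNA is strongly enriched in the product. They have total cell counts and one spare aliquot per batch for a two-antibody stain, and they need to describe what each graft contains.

**1. Which two antibodies should they choose, and why?**

They should choose C-peptide and somatostatin. This sort can retain δ cells along with β cells, and high INS mRNA does not exclude that. Pairing C-peptide with glucagon, NKX6.1 or SLC18A1 would leave any δ cells unidentified.

**2. How does the stain give a β-cell dose?**

They plate sparsely, add DAPI and classify several hundred cells as C-peptide-only, somatostatin-only, double-positive or double-negative. Each count is divided by all DAPI+ cells. The C-peptide-only fraction multiplied by the cells per graft estimates the β dose, while the somatostatin-only fraction gives the δ dose in the same way. Double-positive cells are listed separately as polyhormonal. Grafts with substantial carryover should be described as β-enriched with δ cells.

**3. Can they assume that macaque δ cells will be captured?**

They cannot. Findings with human cells are mixed, and another species may sort differently. They should count each batch and compare INS, GCG and SST by qPCR across the CD26+, CD49a+ and flow-through fractions. Finding the most SST in the CD49a+ fraction would support co-purification.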